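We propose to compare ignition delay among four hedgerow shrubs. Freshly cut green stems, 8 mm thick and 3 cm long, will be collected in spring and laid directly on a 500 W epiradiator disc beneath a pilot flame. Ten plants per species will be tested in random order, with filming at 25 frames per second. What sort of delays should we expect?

Review: Putting fuel straight onto a powerful heater raises the question of whether the response will outrun the timing. If everything ignites during placement, all species score alike, however much they differ. This can happen with fine grass leaves, which have to be held on mesh about 1 cm above the disc to give delays of a few seconds.

That failure requires a sample that reaches ignition temperature almost immediately. Green stems 8 mm thick cannot do so on this heater. Heat is conducted into their interior, and evaporating water absorbs much more before the surface can release enough flammable gas.

Expect delays of many seconds or longer, far above placement time, although the species order can't be predicted. Keep the stems on the disc and count frames to first flame as proposed.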